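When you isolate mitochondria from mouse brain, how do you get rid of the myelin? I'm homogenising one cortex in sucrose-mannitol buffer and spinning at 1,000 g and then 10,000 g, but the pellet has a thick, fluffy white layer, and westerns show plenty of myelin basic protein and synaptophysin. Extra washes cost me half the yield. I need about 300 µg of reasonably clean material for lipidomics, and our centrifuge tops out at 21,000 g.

Use a discontinuous Percoll gradient, which separates both myelin and synaptosomes from free mitochondria. Washing cannot do that well because they pellet together.

Keeping everything cold, rehomogenise your 1,000 g pellet, respin and pool the supernatants to improve recovery. Resuspend the whole 10,000 g pellet, fluff included, in about 3 ml of 15% Percoll and layer it over 3.5 ml of 23% and 2 ml of 40%, all made isotonic in isolation buffer. Standard protocols use about 31,000 g, but 21,000 g for 15 to 20 minutes in a fixed-angle rotor should work, with slow acceleration and no brake. For a microfuge, divide it among 2 ml tubes.

Myelin stays on top, synaptosomes collect at the 15/23% interface, and mitochondria band at 23/40%. Remove the upper layers completely, then collect the mitochondria with a fresh tip. Dilute at least fivefold, spin at 17,000 g for 10 minutes, and wash the very loose pellet once at 7,000 g without BSA. Recheck both markers alongside a mitochondrial one.

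Getting 300 µg from one cortex may be borderline, so do a pilot and pool two if needed. You will be measuring non-synaptic mitochondria. If you need the synaptic ones too, release them by nitrogen cavitation before the gradient, avoiding digitonin because it alters the lipid composition.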